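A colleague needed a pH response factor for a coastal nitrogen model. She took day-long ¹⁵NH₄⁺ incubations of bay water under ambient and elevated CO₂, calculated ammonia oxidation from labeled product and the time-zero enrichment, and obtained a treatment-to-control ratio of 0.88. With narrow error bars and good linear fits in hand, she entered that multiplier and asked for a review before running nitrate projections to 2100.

The reviewer advised holding the projections. Each apparent rate is roughly the true rate × (time-averaged F / initial F), where F is ammonium's ¹⁵N fraction. Faster regeneration of unlabeled ammonium under CO₂ could yield 0.88 with oxidation unchanged, and neither precision nor linearity would expose it.

She should repeat both treatments, following F and dividing by its time average, or estimate oxidation independently from dilution of ¹⁵NO₂⁻ in companion bottles. The multiplier belongs in the model only if the decrease persists. Meanwhile, any exploratory runs should include 1.0.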